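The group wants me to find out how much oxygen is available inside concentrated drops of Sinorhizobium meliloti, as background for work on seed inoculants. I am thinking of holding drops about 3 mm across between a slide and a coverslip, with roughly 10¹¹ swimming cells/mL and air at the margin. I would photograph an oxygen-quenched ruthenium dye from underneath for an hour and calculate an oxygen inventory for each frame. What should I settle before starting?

An intensity conversion treats any loss of light as a gain in oxygen. In dense, confined E. coli drops, the middle turns anoxic, cells stop and accumulate there, and the signal falls, probably because settled cells scatter light. Converting the full image then inflates the inventory. My rhizobia may or may not behave that way, but they will be crowded enough that I should prepare for it.

First, I will estimate how far oxygen reaches, using L = √(D·c_sat/(k·n)). Diffusivity D is about 2×10⁻⁵ cm²/s, saturation c_sat is about 1.5×10¹⁷ molecules/mL, and n is my cell density. I need the uptake rate k for this organism in my medium. Borrowing the E. coli buffer value of 4×10⁴ molecules per cell per second gives a provisional L just under 0.3 mm. Against a radius of 1.5 mm, that suggests a sizeable core.

Second, and most important, I will alternate bright-field and fluorescence throughout the hour and draw round any dense region where swimming has ceased. Each frame needs its own outline, as a core can shrink away. Oxygen that appears to recover towards the middle will be another warning.

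Third, I will convert the swimming zone with c = (I₀/I − 1)/K, where I is background-subtracted intensity, I₀ its oxygen-free value and K the quenching constant from matching standards. The profile should reach about zero beside the core. Multiplying each concentration by pixel area and chamber depth, then summing, gives the inventory.

Fourth, I will seal two fully deoxygenated dye samples in identical chambers, one without cells and one with cells settled at core-like density. My conversion, with any correction I add, has to give zero in both before I believe a core pixel.

Unless it does, the group will get inventories from the swimming zone, with any core marked as anoxic by inference.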